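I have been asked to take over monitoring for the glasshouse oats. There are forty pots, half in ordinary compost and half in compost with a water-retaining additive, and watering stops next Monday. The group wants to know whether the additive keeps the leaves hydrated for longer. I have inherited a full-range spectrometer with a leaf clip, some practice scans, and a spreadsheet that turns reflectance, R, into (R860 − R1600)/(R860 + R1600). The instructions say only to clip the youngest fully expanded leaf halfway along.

Above all, I need to scan both sides of the same leaves in both composts and record which side is which. Otherwise, a habit of turning the clip over could pass for a benefit of the additive.

My reason comes from wheat flag leaves, whose sides also look alike. Their undersides are brighter in the near infrared and darker around 1600 nm, and both changes push this spreadsheet's number toward wet. Yet at 1400 and 1900 nm, where water absorbs strongly, the top is darker. The 1600 nm gap is therefore probably about anatomy or dry matter. That explanation is inferred, and I cannot assume that oats behave identically.

Once I have pairs, I will subtract top from underside and plot the mean across wavelengths. The signs at 860 and 1600 nm will tell me which way my index leans, and I can read off any other index the same way.

Next I will model each index on side, compost and their interaction, with leaves paired and pots as replicates. I will repeat this as the pots dry. The gap may change with watering, so subtracting Monday's offset all week would be unsafe.

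Then I will pick a measure that follows drying and ignores side. My first candidate is equivalent water thickness from fitting the PROSPECT leaf model, which appears insensitive to side in wheat. It gets the same test. I will not rely on 970 nm indices for single leaves.

If the group keeps its spreadsheet, it must use one side throughout. I will choose the top, which is likelier to agree with any later canopy readings.

Finally, I will scan spare leaves, measure their area, and weigh them before and after oven drying. Calculating (fresh mass − dry mass)/area gives one value per leaf against which to judge both sides.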